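Tiny stained balloons sometimes sit beside pollen grains on a slide. They are probably squeezed-out cytoplasm, but viability software counts them as live grains. Because some varieties have more than others, the resulting bias repeats faithfully from slide to slide.

Pore measurements in gels can be just as reproducibly wrong. A droplet of gel isolated within a pore is treated as its boundary, and the diameter shrinks. Both programs assign identity from geometry, without knowing what they have outlined.

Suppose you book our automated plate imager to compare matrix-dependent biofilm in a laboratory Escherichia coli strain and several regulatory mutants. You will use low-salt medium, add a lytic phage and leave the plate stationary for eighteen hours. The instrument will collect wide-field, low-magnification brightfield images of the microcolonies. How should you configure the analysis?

Our software also works from geometry, so it will admit any convincing shape. Your counterpart to the balloons and droplets would be cells clumped without matrix. Under lytic phage, matrix-deficient Vibrio cholerae can form these while wild type does not. We cannot assume that E. coli does likewise, but if so, mutant scores will rise and real defects may vanish. The clumps in Vibrio are large, so filters designed for small intruders would miss them.

Please bring a strain lacking all the relevant matrix synthesis pathways, and run it with and without phage for the entire booking. Medium blanks cannot replace it. If it produces objects larger than your wild-type colonies, enter an upper area limit between the two for all wells. Test that limit on spare infected wells, where the null should read almost zero. For overlapping sizes or confluent films, ask us about matrix labelling.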